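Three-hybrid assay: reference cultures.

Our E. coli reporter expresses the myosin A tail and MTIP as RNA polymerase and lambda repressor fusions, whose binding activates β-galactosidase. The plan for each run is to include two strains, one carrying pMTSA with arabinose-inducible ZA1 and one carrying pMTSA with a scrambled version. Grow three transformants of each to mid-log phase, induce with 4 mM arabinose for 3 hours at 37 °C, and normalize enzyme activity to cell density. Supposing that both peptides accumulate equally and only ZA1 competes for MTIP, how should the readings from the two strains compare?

Reporter expression depends on MTIP, held at the operator by lambda repressor, binding the myosin A tail and thereby recruiting RNA polymerase. When ZA1 occupies MTIP, fewer polymerase molecules are recruited and transcription of lacZ falls. The scrambled peptide does not compete, so it leaves this contact intact.

Arabinose or the burden of a third plasmid could conceivably lower enzyme activity too. To mimic competition in this comparison, however, either would have to affect the ZA1 strain more than the scrambled strain. Both carry the same pMTSA backbone, receive 4 mM arabinose for the same time and accumulate equal amounts of peptide. Any such effect is therefore shared and cannot account for a difference between them. Normalizing to cell density also allows for modest differences in culture growth.

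The size of the decrease depends on the concentration of ZA1 and its affinity for MTIP relative to the tail, so no exact percentage follows from the information given. β-Galactosidase is stable, and enzyme made before induction is mainly diluted by growth during the three hours. Together with basal promoter activity, this means that even effective competition will leave some signal.

The three ZA1 transformants should give lower normalized β-galactosidase activity than the three scrambled transformants, which set the uninhibited reference level. That difference reflects ZA1 disrupting the interaction between MTIP and the myosin A tail.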